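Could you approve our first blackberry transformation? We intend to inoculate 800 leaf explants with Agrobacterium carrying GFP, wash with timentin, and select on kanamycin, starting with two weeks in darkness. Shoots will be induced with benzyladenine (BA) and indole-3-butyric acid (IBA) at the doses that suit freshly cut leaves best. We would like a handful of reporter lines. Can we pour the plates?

One setting has been tuned without the treatments that will accompany it in use. An optimum belongs to the conditions in which it was found, so it may not survive their changing. Your hormones suit fresh leaves, but the cells that count will be infected and under selection. You could get far fewer shoots than you expect, and use up all 800 explants finding out.

For blackberry this is only a suspicion. It does happen in one grapevine cultivar, where more IBA is no cure but indole-3-acetic acid (IAA) permits occasional transgenic shoots. The cause is unknown, and the apparent optimum there, 2.5 mg/L BA with 0.4 mg/L IAA, is just a lead.

I would turn this first run into a medium screen, with inoculation and kanamycin included. Keep your recipe as a control, and compare IBA with IAA at doses only 0.1 mg/L apart. Build up to about 150 explants per candidate over several infections. Hold each group on its own hormones from preculture through shoot formation, then choose by independent GFP-positive shoots per inoculated explant.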